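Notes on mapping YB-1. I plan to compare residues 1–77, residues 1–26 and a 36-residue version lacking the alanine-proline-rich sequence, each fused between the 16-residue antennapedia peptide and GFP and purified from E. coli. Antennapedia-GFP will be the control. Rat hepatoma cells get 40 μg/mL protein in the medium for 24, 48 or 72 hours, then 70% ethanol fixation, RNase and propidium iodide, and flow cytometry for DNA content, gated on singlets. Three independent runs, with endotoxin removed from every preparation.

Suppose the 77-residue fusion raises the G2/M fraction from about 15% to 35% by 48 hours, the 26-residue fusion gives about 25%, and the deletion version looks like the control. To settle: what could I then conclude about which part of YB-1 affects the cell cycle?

Equal masses could mean unequal doses, but GFP dominates each construct. The fusions are roughly 38, 32 and 33 kDa, giving about 1.05, 1.25 and 1.2 μM. That spread is under 20% and favours the shorter proteins, so it cannot explain their weaker effects.

Delivery could also differ. One millilitre holds roughly a billion protein molecules per cell or more, so uptake is unlikely to exhaust the supply. The deletion protein could still look inactive if aggregation or degradation lowered its intracellular level severalfold. With the same carrier and a largely disordered insert, there is no particular reason to expect that, and a blot for intact fusion in trypsin-treated cells would check it.

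The timing is plausible. With a cycle of roughly one day, most cells reach G2 within 48 hours, allowing a 20-point accumulation. DNA content alone, however, cannot distinguish G2, mitosis and failed cytokinesis.

The supported conclusion is that residues 1–77 cause accumulation of cells with G2/M DNA content, that residues 1–26 suffice for part of this activity, and that activity depends on sequence removed in the alanine-proline deletion. If that deletion overlaps residues 1–26, the shared stretch is the best candidate. Because 41 residues are missing, the result does not identify alanines or prolines themselves as responsible. Nor does the half-sized response establish a second site in residues 27–77, which might simply improve binding or stability. The mapping applies to the delivered fragments, which may act by competing with endogenous YB-1.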